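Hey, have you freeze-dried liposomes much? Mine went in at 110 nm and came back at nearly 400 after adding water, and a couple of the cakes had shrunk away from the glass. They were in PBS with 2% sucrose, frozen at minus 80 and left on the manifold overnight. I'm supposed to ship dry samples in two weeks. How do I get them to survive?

My best bet is too little sucrose, made worse by the PBS. Sodium phosphate can turn acidic as it freezes, and salt lowers the temperature at which the cake collapses. Remake the liposomes in 10 mM HEPES or Tris, pH 7.4, with 9 to 10% sucrose and no saline. Hydrate the lipid in this so that sugar protects both sides of the bilayer, and aim for at least 5 g of sugar per gram of lipid.

The next suspect is warming during drying. Slight shrinkage from the glass can be harmless, but a glossy, sticky or slumped cake indicates collapse. Sucrose needs to stay below about minus 32 °C until the ice has gone. If you can borrow a shelf dryer, freeze to minus 45, dry at minus 35 and about 0.1 mbar for 24 to 48 hours, then ramp slowly to 20 °C and hold for six hours. On the manifold, keep fills under 1 cm deep, transfer on dry ice and allow 48 hours, since overnight may leave them damp.

This week, compare 10% sucrose with 10% trehalose, which tolerates slightly warmer drying, freezing each at minus 80 and in liquid nitrogen. Thaw one vial of each without drying and measure its size. Growth there points to the formulation or freezing, while growth only in the dried vials points to drying or rehydration.

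Rehydrate to the original volume with water above the lipid transition temperature, swirl gently and wait 15 minutes before sizing. Dilute well or correct for sucrose viscosity, which otherwise inflates the DLS result. If they carry a drug, check retention too, as they can leak without growing.

Seal promptly, ideally under nitrogen, and ship with desiccant. If nothing works by day ten, ask to send the suspension at 2 to 8 °C.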